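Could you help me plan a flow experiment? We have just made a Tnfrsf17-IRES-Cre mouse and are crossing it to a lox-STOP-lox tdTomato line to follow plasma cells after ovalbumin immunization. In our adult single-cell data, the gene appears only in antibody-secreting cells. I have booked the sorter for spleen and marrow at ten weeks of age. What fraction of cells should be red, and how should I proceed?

Expect nearly all nucleated cells to be red, including T cells, myeloid cells and organ parenchyma. Adult expression suggests under 1%, which is about a hundredfold too low. Tnfrsf17 (BCMA) is briefly transcribed in 4-cell and early 8-cell embryos, and every descendant of a recombined cell inherits the label. Even a clean direct reporter in adults would hide that history.

1. Look up the gene separately in oocytes, zygotes, each cleavage stage, morulae, blastocysts, and implanting and early post-implantation embryos. Its transcripts are gone by the blastocyst, so that stage alone would mislead you.
2. Hold off expanding the colony. Compare blood and liver from the first litter with those of Cre-negative reporter littermates. Broad color confined to carriers suggests embryonic activity, while color in noncarriers suggests parental germline recombination or maternal carryover.
3. Sort from a direct BCMA reporter instead. For tracing, consider a validated CreERT2 induced in adults, with uninduced controls.

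Whole-body labeling is known from one line with one sensitive reporter, and its timing is inferred, so let your litter confirm it.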